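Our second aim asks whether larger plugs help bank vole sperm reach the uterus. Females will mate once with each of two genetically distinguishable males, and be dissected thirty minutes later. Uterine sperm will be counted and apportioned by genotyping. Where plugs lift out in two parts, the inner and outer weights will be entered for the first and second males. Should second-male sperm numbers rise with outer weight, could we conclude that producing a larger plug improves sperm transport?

Review: The sperm are traced to their source by a marker, whereas the plug material is traced only by how it falls apart. Those are different grades of evidence. Two substances packed into one cavity can merge, and the surface along which they later separate need not preserve their history.

For bank voles, the inner, cervical piece can contain material from both males. The outer piece then belongs to the second male but is only some of his plug. Your predictor would be too low by an unknown amount, with that amount credited to his competitor. A heavy outer piece could mean a large plug, or merely a break close to the cervix. The correlation would therefore not establish a benefit of producing more.

The proposal should state that neither male's plug mass can be measured in these cases. Keep the piece weights and total as descriptions, code both individual values as missing, and give the number excluded. Then obtain an independent predictor by mating each male singly after a week or more of rest. If extra matings are impractical for all males, use seminal vesicle mass, validated against single-male plugs in a subset. Relate sperm numbers to that measure, and describe the result as an association with the male's usual plug size.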